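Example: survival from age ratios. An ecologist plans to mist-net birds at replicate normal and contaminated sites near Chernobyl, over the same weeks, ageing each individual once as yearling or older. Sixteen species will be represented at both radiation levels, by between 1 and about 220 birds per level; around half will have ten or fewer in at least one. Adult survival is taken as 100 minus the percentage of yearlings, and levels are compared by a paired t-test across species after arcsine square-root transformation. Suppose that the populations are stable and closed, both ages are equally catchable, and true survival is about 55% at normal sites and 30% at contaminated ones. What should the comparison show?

The small samples stand out. A species represented by one bird must score either 0% or 100% survival, yet the paired t-test gives it the same weight as a species represented by 200.

Could that create or hide the difference? With equal catchability, a sample proportion is unbiased however few birds it contains. A lone bird will be an older individual 55% of the time at normal sites and 30% of the time at contaminated ones. The transformation stretches extreme values somewhat, but preserves the expected direction. The main cost is therefore extra scatter, which enters the test's error term and makes significance harder to reach.

We can roughly size that cost. The true difference is about 0.26 radians on the transformed scale. If the poorly sampled half of the species typically have five to ten birds, and the rest have dozens, the paired differences might have a standard deviation of 0.25 to 0.35, allowing for an occasional singleton. Across sixteen species, the standard error is then about 0.06 to 0.09, giving a t of roughly 3 to 4 against a critical value of 2.13.

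The comparison should show about 45% yearlings at normal sites and 70% at contaminated ones, corresponding to survival near 55% and 30%. A few sparsely sampled species may point the other way, but the overall reduction of about 25 points will probably be significant.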